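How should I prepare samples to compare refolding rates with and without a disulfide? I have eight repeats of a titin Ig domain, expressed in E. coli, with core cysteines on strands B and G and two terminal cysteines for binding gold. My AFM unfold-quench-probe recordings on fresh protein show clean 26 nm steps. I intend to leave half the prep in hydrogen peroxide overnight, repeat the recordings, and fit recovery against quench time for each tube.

Secure the oxidized sample before fitting any rates. Core cysteines can stay mostly reduced even after days in 0.3% peroxide, probably because the fold excludes the oxidant. You could end up comparing two largely reduced samples and concluding that the bond hardly affects refolding. The change that matters most is adding copper as a catalyst.

1. Exchange the affinity-purified protein into buffer without reductants or chelators, since EDTA would bind the copper. Reserve an untreated portion.
2. Add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%, and leave overnight. Try aliquots at 4 °C and room temperature, because your domain may need the warmth.
3. Add TCEP to 20 mM for 30–60 minutes on ice. This recovers the terminal thiols for gold attachment and spares well-buried bonds.
4. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. Look for aggregates and check intact mass, as copper with peroxide can damage side chains.
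5. Pull treated and untreated protein. At 100–170 pN, expect about 26 nm from a reduced domain and 6 nm from one with a B–G bond.
6. Divide shortened unfolding steps by all unfolding steps to get the oxidized fraction. Pull hard and long enough to open reduced domains, which can be stronger, or you will overestimate it. If the domain has a third cysteine, exclude delayed steps of about 4 or 17 nm, which come from disulfide rearrangement.

Expect most domains to convert, though some may remain reduced. These conditions rest on only a few titin constructs, so let your own step counts choose the temperature.

Then run the quench series, scoring recovery of the short steps separately so that leftover reduced domains do not enter the oxidized refolding rate.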